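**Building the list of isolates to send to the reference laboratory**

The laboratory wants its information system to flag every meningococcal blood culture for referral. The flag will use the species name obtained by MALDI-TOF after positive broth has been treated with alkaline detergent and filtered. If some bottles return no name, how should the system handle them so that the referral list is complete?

Most people would update the database and rerun the spot. But this preparation, although good for most species, misses *Cutibacterium acnes* and, in seeded bottles, often *Neisseria meningitidis*. The same database identifies their colonies.

Subculture untreated broth from every positive bottle immediately, including anaerobic plates, and handle suspected meningococci in a biosafety cabinet. Results differ between labs, so compare direct and colony identification from a few seeded bottles containing blood, relying on colonies wherever only they succeed. Hold unnamed bottles as unresolved, and set their referral flags from the colony result.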